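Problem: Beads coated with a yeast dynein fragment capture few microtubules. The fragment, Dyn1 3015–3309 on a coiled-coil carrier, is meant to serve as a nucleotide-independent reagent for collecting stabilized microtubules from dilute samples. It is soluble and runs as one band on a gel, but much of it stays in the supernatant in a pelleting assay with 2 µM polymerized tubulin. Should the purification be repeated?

Blaming the preparation overlooks the boundaries. Starting at 3015 aligns the stalk helices in the weak-binding 89:82 register, so fresh protein will also bind weakly.

Instead, join Dyn1 3097–3220 directly to the coiled coil of seryl-tRNA synthetase (SRS), replacing the native stalk. Expect roughly ninefold tighter binding, with a Kd near 1 µM. That estimate rests on little data, so confirm it by titrating tubulin. To keep the stalk, fuse 3019–3309 (85:82 register) to SRS and disulfide-link it through K3077C/A3250C. Bead buffers must then be non-reducing.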